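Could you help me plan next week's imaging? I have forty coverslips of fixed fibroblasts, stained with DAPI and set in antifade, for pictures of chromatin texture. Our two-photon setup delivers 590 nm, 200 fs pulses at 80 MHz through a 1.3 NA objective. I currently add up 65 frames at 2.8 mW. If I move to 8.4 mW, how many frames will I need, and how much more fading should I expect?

Every frame both yields photons and destroys dye, and each process has its own power dependence. For your preparation, signal goes roughly as power^1.7, while bleaching follows an exponent between 1 and 2. Expect 3–9 times faster fading, well below the cubic rule's 27. Ten frames would then match your counts with roughly unchanged bleaching. However, 8.4 mW may partly saturate the dye, so allow thirteen frames and up to 1.8 times the dose. These estimates are thinly supported. Measure fading rate divided by signal on fresh fields at 2.8, 5 and 8.4 mW, then choose the fastest acceptable power.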